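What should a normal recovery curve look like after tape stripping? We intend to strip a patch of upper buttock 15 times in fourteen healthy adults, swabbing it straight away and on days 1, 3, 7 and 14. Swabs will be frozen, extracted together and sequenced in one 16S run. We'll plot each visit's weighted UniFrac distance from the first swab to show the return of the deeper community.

Batch effects are the standard worry in a time course, but one extraction and one run keep batch from being confused with day.

What catches my eye is that your starting point is sampled after the habitat has been peeled off. The less real material a sample holds, the larger the share contributed by tubes and reagents, until the profile is effectively a blank.

Skin bacteria are mostly in the layers that end up on your tape. Your first swab may therefore give no library, or a contaminant profile from which every visit looks remote. I'd expect a curve that could stay high and be mistaken for a lack of recovery. Against sound baselines, communities tend to resemble the surface on day 1 and the deeper stratum corneum by day 14.

At your site, roughly 15 strips can be enough to make bacterial DNA undetectable. Use 15 to injure, but stop at about 10 for the deep baseline. This hasn't held uniformly across labs, so try 0, 5, 10 and 15 strips by qPCR first, and move the baseline to the deepest level that stays clear of air-exposed swabs.

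Then put four wound patches on one buttock, one per follow-up. On the other, swab separate 2 cm² patches after 0, 5 and 10 strips, adjusted to your pilot. Plot each person's distances to both their surface and deep baselines.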